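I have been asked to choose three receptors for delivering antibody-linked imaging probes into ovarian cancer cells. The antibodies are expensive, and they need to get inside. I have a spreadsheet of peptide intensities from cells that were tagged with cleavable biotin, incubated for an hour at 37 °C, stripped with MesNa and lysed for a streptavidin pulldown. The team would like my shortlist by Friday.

First I need a never-warmed, stripped control, measured alongside uptake. Otherwise, an abundant receptor that stays outside could top my ranking on uncleaved biotin alone. If that background rivals my candidates' signals, I will repeat the experiment, masking stripped, intact cells with free streptavidin and washing away the excess before lysis. Labs report mixed results, so I will check that masked controls resemble unlabeled cells and that internal staining survives. I will rank receptors only after subtracting the identically handled control peptide by peptide, setting aside any that barely exceed it.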